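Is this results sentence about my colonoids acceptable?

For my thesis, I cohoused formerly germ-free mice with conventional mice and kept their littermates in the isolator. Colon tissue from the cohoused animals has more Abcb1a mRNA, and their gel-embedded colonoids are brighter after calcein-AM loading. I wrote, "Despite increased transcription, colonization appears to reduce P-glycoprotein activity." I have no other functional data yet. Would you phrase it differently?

Yes, I would write, "Colonoids from colonized mice showed greater calcein fluorescence, a measurement that cannot distinguish altered hydrolysis from altered efflux."

Your findings need not conflict. Microbes can boost both P-glycoprotein and the carboxylesterases that light up calcein-AM, and the enzymes may win. Moreover, an apical-in colonoid exports into its own cavity. Greater brightness therefore supports neither a decrease nor an increase in pumping.

Don't claim the esterase explanation either, as it remains unproven. Check expression of both proteins in your cultures and compare initial hydrolysis rates in protein-matched lysates, without using them to rescale fluorescence.

To make a functional claim, confirm polarity by staining and prepare leak-tested monolayers on inserts, separately for each mouse. Measure digoxin or rhodamine 123 transport both ways, with and without tariquidar. Calculate permeability as linear transport rate/(area × initial donor concentration), then divide the basolateral-to-apical result by the reverse. Compare how far tariquidar moves that ratio toward one in each group, and check that apical P-glycoprotein staining agrees.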